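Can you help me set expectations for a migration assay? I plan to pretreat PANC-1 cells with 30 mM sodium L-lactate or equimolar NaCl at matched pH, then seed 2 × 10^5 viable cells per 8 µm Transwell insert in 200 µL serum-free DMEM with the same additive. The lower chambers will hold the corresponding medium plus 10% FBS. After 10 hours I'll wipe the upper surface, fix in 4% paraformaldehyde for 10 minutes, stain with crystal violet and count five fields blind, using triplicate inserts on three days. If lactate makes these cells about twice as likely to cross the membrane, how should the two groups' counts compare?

The number of cells under the membrane depends on how many you seed, what fraction cross, and any division or loss before fixation. You are seeding equal numbers of viable cells after pretreatment, so any earlier effect on growth is reset. The NaCl control matches sodium and osmolarity, and the additive is on both sides, leaving serum as the attractant in both groups.

Could lactate change proliferation enough during the assay to distort the count? PANC-1 cells take roughly two days to double in full medium, so ten hours allows only about a 15% increase. Even if lactate doubled the division rate, that would inflate the ratio by only about 15%, and stopping division altogether would lower it by a similar amount. The real effect should be smaller, because the cells spend part of that time attaching in serum-free medium. Growth therefore can neither create nor conceal a twofold difference.

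The counts should track the probability of crossing. Average the five fields for each insert and the three inserts for each day, then treat the three days as your independent replicates. Absolute counts will probably vary more between days than the ratio does.

You should see about twice as many stained cells per field with lactate as with NaCl, for example around 100 against 50.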